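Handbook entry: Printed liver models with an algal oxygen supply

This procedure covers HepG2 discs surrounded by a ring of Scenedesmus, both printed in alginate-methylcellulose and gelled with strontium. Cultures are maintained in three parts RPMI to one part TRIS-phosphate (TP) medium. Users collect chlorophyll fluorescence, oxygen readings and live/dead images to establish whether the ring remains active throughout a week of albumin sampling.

1. Make TP with sodium nitrate (0.75 g/L) replacing ammonium chloride, which harms mammalian cells.
2. Keep serum, supplements and trace elements at full strength in the blend. Use 100 µg/mL ampicillin, because penicillin/streptomycin harms algae.
3. Gel the prints in 70 mM SrCl₂ for ten minutes, then aspirate.
4. **Immerse them at once in TP for five full minutes.** Algae placed directly in the blend can die over the following days despite looking normal initially. A short rinse is insufficient, and plain buffer is untested.
5. Exchange the TP for the blend. Incubate at 37 °C and 5% CO₂ under 590–660 nm light at about 100 µmol photons/m²/s, as continuous white light can kill mammalian cells.
6. Track Y(II) = (Fm′ − F)/Fm′ on days one, four and seven to catch delayed decline. F is steady light-adapted fluorescence, and Fm′ is its saturating-pulse peak. Check oxygen before rejecting a slow starter.
7. On first use, include unsoaked prints and TP-only rings, and compare HepG2 viability with and without soaking. Support for this procedure is limited to one algal strain paired with insulin-secreting cells.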